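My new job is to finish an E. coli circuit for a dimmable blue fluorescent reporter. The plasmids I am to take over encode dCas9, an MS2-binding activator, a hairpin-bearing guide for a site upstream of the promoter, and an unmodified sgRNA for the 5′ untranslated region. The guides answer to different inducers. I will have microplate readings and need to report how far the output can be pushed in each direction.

Before I quote any range, I need to think about pairing a scaffolded guide with a plain one. With both on one gene, that pairing gives very weak activation even when the sgRNA is uninduced. Inducing the sgRNA also strongly lowers activation without any target. I could easily blame a poor promoter. Competition for dCas9 might be responsible, but I don't need the mechanism to proceed.

Not every lab gets the same result, and these plasmids already exist, so I'll test before recloning. I need a copy of the reporter without the downstream site. I'll read both versions uninduced, with each inducer and with both.

Does the repressing inducer reduce activation in the copy? Without that inducer, does the original activate much less than the copy?

If both answers are no, I'll keep the plasmids. If either is yes, I'll put the same MS2 scaffold on both guides, which restores activation while still repressing from downstream. Then I'll repeat the readings, confirm that the low setting is dim enough, and report the range from that version.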